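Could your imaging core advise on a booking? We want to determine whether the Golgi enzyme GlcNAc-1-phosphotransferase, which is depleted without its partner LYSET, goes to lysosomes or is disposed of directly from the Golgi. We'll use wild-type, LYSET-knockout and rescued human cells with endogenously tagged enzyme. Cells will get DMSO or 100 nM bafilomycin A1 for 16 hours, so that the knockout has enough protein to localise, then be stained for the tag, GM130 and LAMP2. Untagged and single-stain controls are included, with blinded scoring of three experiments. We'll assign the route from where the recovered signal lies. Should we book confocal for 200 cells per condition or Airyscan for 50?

The knockout's signal will be visible only after 16 hours of bafilomycin, so the assignment depends on the drug preserving the enzyme without changing where it goes. Is that credible?

Bafilomycin inhibits the V-ATPase, which acidifies the Golgi and endosomes as well as lysosomes. Prolonged treatment can disturb Golgi retention, exit and onward delivery. Enzyme found with GM130 might therefore be lysosome-bound protein stalled on its way, although you would score it as disposal from the Golgi. Enzyme found with LAMP2 would be more suggestive, but could have been displaced by the treatment.

And if disposal really does begin at the Golgi? That would probably involve membrane extraction and the proteasome, which bafilomycin does not directly block. The main pool could keep disappearing while a minor lysosomal pool accumulated and dominated the images.

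Do the controls resolve this? Untagged and single-stain samples deal with background and bleed-through, and blinding deals with scoring bias. Wild-type and rescued cells could reveal gross drug-induced redistribution, but their enzyme is held by LYSET, so they cannot show how the unpartnered enzyme travels. The DMSO knockout has too little signal to supply that reference. Neither more cells nor finer resolution removes the ambiguity.

A better way to preserve the protein is to block its destruction while leaving pH gradients intact. Recovery inside LAMP2 compartments with lysosomal protease inhibitors would support lysosomal delivery. Recovery at the Golgi only with proteasome inhibition would favour direct disposal, though less firmly, since ubiquitin depletion can also affect sorting. Recovery with both would suggest mixed routes, and with neither would leave the route unassigned.

Replace bafilomycin with E-64d plus pepstatin A, and add a separate, short proteasome-inhibitor treatment, keeping your existing controls. Book confocal for 200 cells per condition for that revised experiment, since it can generally distinguish Golgi ribbons from lysosomal puncta and will better sample variation between cells.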